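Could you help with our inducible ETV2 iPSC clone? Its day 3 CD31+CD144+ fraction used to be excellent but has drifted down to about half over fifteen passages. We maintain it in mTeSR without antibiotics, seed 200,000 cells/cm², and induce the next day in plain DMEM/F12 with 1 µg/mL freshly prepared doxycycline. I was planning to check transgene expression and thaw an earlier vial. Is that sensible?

Low double-positive fractions arise when cells fail to express ETV2, or when induction conditions leave many unconverted cells in the dish. The latter is a concern with sparse cultures or insulin-containing media such as LaSR. You already seed densely and induce in unsupplemented DMEM/F12, so that explanation does not apply. A gradual decline without selection makes silencing a reasonable suspect, and you should proceed as planned.

1. Thaw an early vial and maintain it under the antibiotic appropriate to your construct.
2. Induce early and late passages together under your present conditions, including wells without doxycycline.
3. Stain for ETV2 after about a day, which will reveal nonexpressing cells that a bulk RNA measurement could hide.
4. Measure CD31 and CD144 on day 3.

If only the late culture has lost both expression and conversion, replace it and bank early stocks. Laboratories disagree somewhat about the best induction medium, so use the early vial to confirm that yours still performs as it once did.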